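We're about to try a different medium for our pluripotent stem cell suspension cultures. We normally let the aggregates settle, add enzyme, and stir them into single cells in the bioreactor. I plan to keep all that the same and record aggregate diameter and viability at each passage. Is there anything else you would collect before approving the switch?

Add recovery at every harvest, in both media. A switch can make stirred dissociation lose around half your cells with respectable viability, because destroyed cells escape counting.

Sample the evenly suspended culture beforehand, digest gently in a tube for the same duration, and work back to cells/mL of culture. Divide total harvested cells by that density times the remaining volume.

A large shortfall at matched enzyme time makes shear the leading, though unconfirmed, suspect, so try gentler agitation first. Approve once recovery, expansion and morphology hold across at least three passages.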